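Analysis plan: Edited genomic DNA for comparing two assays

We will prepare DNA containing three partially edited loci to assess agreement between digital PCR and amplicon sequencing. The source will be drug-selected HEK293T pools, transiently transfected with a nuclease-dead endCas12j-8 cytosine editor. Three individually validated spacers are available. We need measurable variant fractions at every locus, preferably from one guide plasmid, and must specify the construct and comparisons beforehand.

The guide plasmid will carry a single U6 promoter driving three consecutive units of direct repeat plus spacer. We expect variants at every locus, because this editor uses such arrays for three-site editing in transfected HEK293T cells. The requirement for an active RuvC site when Cas12j processes arrays in vitro would suggest adding tRNAs or ribozymes between guides, but these cells yield edits without that extra construction.

Control pools will receive the three single-guide plasmids together, with editor and total guide DNA matched to the array pools. We will calculate the edited fraction at each target base and interpret a consistent deficit in array pools as an efficiency cost at that base. Agreement between assays will then be assessed locus by locus on aliquots of the same DNA.

An array with one terminal HDV ribozyme is known to perform roughly like separate guides, whereas the ribozyme-free form is efficient but not established as their equal. Because our purpose requires only measurable editing at each locus, we will produce the material with the ribozyme-free array.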